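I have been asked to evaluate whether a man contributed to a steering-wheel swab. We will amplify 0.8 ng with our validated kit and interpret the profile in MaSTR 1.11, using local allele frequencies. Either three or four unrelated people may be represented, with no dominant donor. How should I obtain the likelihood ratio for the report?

The software will treat my contributor count as certain, though I can't. A fit given a wrong constant bends its other quantities to suit. Free energy curves do this: fix the noise too low, and the fitted curve turns wiggly to explain the leftover scatter.

If I enter four and the truth is three, the adjustment is a fourth profile that the data barely constrain. What follows is particular to MaSTR. Its Simple LR runs higher than its Overall LR, probably because a person can match different components at different loci. With one contributor too many, I should expect Simple to exceed 1 for non-contributors, while Overall stays below or near 1. The evidence is narrow, but I could implicate a man whose DNA is absent.

So I'll report Overall, even though it is labelled "sub-sub-source" and Simple "sub-source". It multiplies across loci within each position and then averages the positions, which addresses whether he contributed at all. I'll confirm the definitions, run three and four, and disclose any change of conclusion.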